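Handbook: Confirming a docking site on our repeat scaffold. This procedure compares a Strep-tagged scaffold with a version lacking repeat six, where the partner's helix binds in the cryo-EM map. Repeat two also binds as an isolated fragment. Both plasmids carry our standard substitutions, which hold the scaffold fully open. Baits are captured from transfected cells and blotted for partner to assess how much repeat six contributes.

A hasty reading would take any remaining band as evidence against repeat six, although repeat two can account for it. A further complication arises in closed scaffolds, where deletion may expose hidden sites and lift binding above wild-type. Both of these baits are already fully open, so use the ordinary comparison and expect reduced or unchanged recovery.

1. Process both baits and a tag-only control together, with equal partner input, so that handling and background are comparable.

2. Confirm that each bait is soluble and intact, because degradation can mimic loss of a site.

3. Divide partner signal by captured bait in at least three independent experiments, because expression and capture vary.

4. Include a partner lacking its helix, to establish that residual binding uses the same motif.

5. Read a reproducible decrease as a contribution from repeat six. An unchanged signal is compatible with redundancy, since repeat two remains available.

6. State that the result describes the open scaffold, because accessibility may differ in the native protein.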